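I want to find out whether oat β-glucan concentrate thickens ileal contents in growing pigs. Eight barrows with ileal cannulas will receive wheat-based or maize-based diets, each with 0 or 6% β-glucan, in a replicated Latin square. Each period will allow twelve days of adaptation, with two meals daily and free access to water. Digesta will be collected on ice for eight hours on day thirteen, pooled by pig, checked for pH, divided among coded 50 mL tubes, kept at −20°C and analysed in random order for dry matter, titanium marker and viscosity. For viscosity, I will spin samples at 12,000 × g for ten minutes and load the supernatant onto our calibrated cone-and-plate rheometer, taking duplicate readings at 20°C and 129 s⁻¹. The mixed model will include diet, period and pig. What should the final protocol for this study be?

My rheometer will only see β-glucan that is still dissolved, and still long, after the spin. Some will be depolymerised in the stomach and small intestine, helped perhaps by enzymes from the wheat, but that belongs to the biological answer. What happens after it leaves the cannula does not.

Ice should slow microbial and cereal glucanases enough that eight hours of collection is a modest concern. The freezer troubles me more. A 50 mL tube freezes slowly at −20°C, concentrating the polymer in the remaining liquid, where β-glucan chains can associate into aggregates or a gel that may not redissolve on thawing. At 12,000 × g that material would join the pellet, and I would measure the thinned liquid above it. The loss would fall mainly on the supplemented diets, so real thickening could shrink or disappear. I do not know how large it would be in these digesta, but coding, random order and closely agreeing duplicates would not reveal it. Reheating is no dependable rescue, since it could extract polymer that was never dissolved in the pig.

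The other worries hold up less well. Twelve days should be ample to clear the previous diet, and the Latin square accounts for pig and period. Free drinking may dilute the contents, but that is part of the response and will show in dry matter. Readings at 20°C and 129 s⁻¹ will not reproduce conditions in the gut, yet they give a consistent comparison of liquid-phase viscosity, which is how I will report them. Titanium and dry matter are unharmed by freezing.

I will therefore measure viscosity on fresh, never-frozen digesta on day thirteen. As soon as collection ends, I will mix each pig's pool, check pH, spin a coded aliquot cold and read the supernatant in duplicate at the planned settings, in random order. Eight samples per period is manageable that evening. The remaining tubes go to −20°C for dry matter and titanium, and the feeding design and model stand.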